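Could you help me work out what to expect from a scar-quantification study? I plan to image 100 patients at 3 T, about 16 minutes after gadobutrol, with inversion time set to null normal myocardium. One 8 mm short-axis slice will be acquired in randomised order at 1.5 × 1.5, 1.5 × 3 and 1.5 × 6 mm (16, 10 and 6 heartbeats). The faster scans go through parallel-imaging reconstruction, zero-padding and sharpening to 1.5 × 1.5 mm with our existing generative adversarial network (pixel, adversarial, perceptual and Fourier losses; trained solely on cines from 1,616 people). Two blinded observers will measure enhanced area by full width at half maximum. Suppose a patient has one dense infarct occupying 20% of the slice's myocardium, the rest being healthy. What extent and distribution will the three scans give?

The size of the target sets the scale. A typical mid-ventricular slice contains roughly 1,500 mm² of myocardium, so this infarct covers about 300 mm², perhaps 35 mm along the wall and 8–9 mm through it. Even at 6 mm phase resolution, its position and most of its contrast are present in the acquired data, with 1.5 mm resolution retained along the readout direction.

One concern is that a network trained on cines could invent bright patches in nulled myocardium. To count as scar, these would have to exceed half the intensity of a dense infarct, and shifting the extent by five percentage points would take about 75 mm² of them, or over 30 output pixels. The network starts from a measured image in which healthy muscle is dark, and its pixel and Fourier losses favour fidelity to that structure. Edge sharpening should also transfer reasonably between contrasts. Altered texture or slight ringing is plausible, but false lesions that large and bright are unlikely.

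Partial volume is the more realistic limitation. Symmetrical blurring leaves the half-maximum position of a broad lesion's edge nearly unchanged, so the measurement tolerates it well. Errors grow where the infarct is thinner than about 6 mm along the phase direction, or where it merges with bright blood. This would matter for a thin subendocardial rim, but should mainly affect the margins of a substantial, dense infarct.

All three scans should therefore show one infarct in the same location, occupying close to 20% of the myocardium, with no convincing remote enhancement. As a rough estimate, the 3 mm scan should fall within one or two percentage points of the reference and the 6 mm scan within two or three, comparable to observer variation. The 6 mm scan will have the least reliable fine border detail and transmurality.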